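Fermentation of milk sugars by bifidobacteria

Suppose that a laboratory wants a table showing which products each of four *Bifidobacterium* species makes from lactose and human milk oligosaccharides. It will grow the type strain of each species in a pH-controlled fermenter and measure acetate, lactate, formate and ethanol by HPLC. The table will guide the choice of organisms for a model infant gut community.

Each row of such a table describes one strain. A type strain fixes the application of a name, and its metabolism may differ from that of its relatives. In *Gardnerella vaginalis*, anaerobic cultures of the type strain, ATCC 14018, yield no detectable formate, although cultures of UPII 315-A do. A table built on the former would misdescribe the species. Nobody has established that type strains are especially prone to losing pathways, so for bifidobacteria this is simply a reason to check.

First decide which products the model community needs. Grow each laboratory stock in triplicate on the intended sugar, together with a known producer of the product concerned, where one is available. Record cell density and subtract the concentrations found in uninoculated medium. A negative is informative only when both organisms grow well and the control makes the product. Examine independent isolates before extending any entry to a species.

Label the rows by strain, and build the community from stocks shown to make the required products, preferring a type strain only between otherwise equal candidates.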